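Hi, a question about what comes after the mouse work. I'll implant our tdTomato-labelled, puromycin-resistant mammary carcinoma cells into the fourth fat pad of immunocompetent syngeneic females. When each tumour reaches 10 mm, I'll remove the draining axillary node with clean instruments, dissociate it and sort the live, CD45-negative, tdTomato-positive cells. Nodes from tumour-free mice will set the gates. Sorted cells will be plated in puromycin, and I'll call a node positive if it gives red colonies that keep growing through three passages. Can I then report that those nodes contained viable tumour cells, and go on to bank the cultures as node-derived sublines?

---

The main question is whether anything other than a living tumour cell could pass every step. Draining nodes receive tumour debris and vesicles, so macrophages and some CD45-negative stromal cells can become red, and gates from tumour-free mice will not exclude them. Borrowed protein is not replenished, however. Growing from a few cells to a colony and through three passages takes roughly ten or more doublings, diluting it at least a thousandfold, while puromycin kills unprotected cells within days. Host cells would need to acquire both markers heritably and keep proliferating. Fusion with a tumour cell could achieve that, but it is a remote explanation for routine outgrowth.

Tumour cells might instead be passing through the node's blood vessels. A node weighing several milligrams holds well under a microlitre of blood, so even a hundred circulating cells per millilitre would contribute less than a tenth of a cell, before losses in sorting and plating. Transfer from the primary tumour is also unlikely, since the axilla is well away from the fourth fat pad and the instruments are clean.

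The remaining risks run in the opposite direction. Immune pressure against the foreign markers may favour cells that have silenced them, and a few sorted cells may fail to grow. The fourth pad also drains to the inguinal node, so the axillary node gives only a partial view of spread. These effects could hide tumour cells, but they would not create red, resistant colonies, and the proposed claim concerns only positive nodes.

With high confidence, then, the plan can go ahead as described. Positive nodes can be reported as having contained viable tumour cells, and the cultures can be banked as node-derived sublines.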